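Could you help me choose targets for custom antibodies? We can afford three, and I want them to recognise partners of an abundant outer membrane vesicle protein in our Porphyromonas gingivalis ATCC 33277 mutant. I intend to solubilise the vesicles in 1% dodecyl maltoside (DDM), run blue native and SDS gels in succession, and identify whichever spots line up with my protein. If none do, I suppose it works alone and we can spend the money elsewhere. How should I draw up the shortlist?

Most people would add dye to the extract, load it and start picking spots. With these vesicles, that leaves most proteins smeared along the native axis. Even a plentiful complex may show no recognisable column of spots, so you could cancel the order for a protein that does have partners.

Wash the extract first, since one wash considerably sharpens the separation in your strain background. As starting conditions, mix 200 µl of cold extract with 1.8 ml of native sample buffer containing 0.5% DDM. Bring it back to 200 µl in a 100 kDa ultrafilter at about 3,000 × g in the cold. Assay the protein again and check that your target has not passed into the filtrate. At the last moment, add 0.5 µl of 5% Coomassie G-250 per 20 µl.

After both dimensions, identify the spots aligned with your protein by mass spectrometry. Rank them by how closely and reproducibly they follow it along the native axis, and order antibodies against the best candidates from that washed map.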